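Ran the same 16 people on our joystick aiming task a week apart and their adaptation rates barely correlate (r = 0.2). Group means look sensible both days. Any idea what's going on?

Most likely each person's rate is estimated too noisily to rank them. Rates from a single learning curve are often unreliable, and averaging hides that. Also, with 16 people your r has a 95% interval of roughly -0.3 to 0.6, so moderate reliability is still possible.

The quickest check is to fit odd and even target cycles separately within each day and correlate the rates. If those disagree, fitting noise is the problem. Try a simpler score, such as mean baseline-corrected aim over the first 5 to 10 cycles after the first, taken at peak speed to limit online corrections.

If the halves agree but the days don't, suspect that the second visit measures something different. People remember the perturbation, and some re-aim immediately. Look for abrupt jumps and longer reaction times on day two. Reporting aim before each movement helps separate strategy from implicit adaptation. If your rate instead comes from regressing error change on error in unperturbed trials, refit using only trials after each person's errors level off. Large early errors from learning the joystick pull that rate down, probably more on day one.

Look at the scatterplot too, since one bad fit can wreck a correlation this small, and very similar participants leave little to correlate.

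Next time, I'd fix grip and seating, use a few hundred trials of small, randomly changing rotations, and fit both days in one hierarchical model. Aim for about 50 people to pin down reliability. If it stays low, the task can still serve well for group comparisons.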